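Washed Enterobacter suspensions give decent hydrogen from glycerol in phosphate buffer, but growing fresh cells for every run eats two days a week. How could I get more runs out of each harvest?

Reuse the cells. Spin them down anaerobically as soon as hydrogen production slows, resuspend in fresh anoxic buffer with glycerol, and flush the headspace with nitrogen. This removes inhibitory products and resets the pH. When the rate drops below about 70% of the original, try a few hours in anaerobic growth medium so they can rebuild their enzymes.

For many cycles, trap the cells in 2% calcium alginate beads, which you can simply drain and refill. Switch to MES or PIPES near pH 6.5 with a few millimolar calcium chloride, because phosphate breaks down the beads.

If runs need comparable starting cells, split one large harvest instead and freeze anoxic aliquots at −80 °C in 15% glycerol. Wash before use, since carryover adds substrate, and test one against fresh cells first.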